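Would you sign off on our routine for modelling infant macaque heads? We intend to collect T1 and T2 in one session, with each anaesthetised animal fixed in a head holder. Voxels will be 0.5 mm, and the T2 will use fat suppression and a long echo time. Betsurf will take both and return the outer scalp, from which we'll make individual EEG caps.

Most people would ask about movement between scans, but anaesthesia and the holder should take care of that. I'm more interested in your use of an image in which the target is faint. Letting such an image vote on a boundary can spoil what its partner would have located well. Your T2 settings will darken the scalp, so the mesh might wander and give you badly seated electrodes.

In human neonates, Betsurf's outer scalp can be substantially worse with T2 added, probably for this reason. Automatic T1 thresholding equals T1-only Betsurf on average, with much smaller worst misses. I can only suspect the same in macaques, so run all three on about a dozen hand-traced heads before making caps. Measure distances from tracing to surface and back, and compare means, 95th percentiles and maxima. Where means are close, let the last two decide, and admit T2 only if it shows a benefit.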